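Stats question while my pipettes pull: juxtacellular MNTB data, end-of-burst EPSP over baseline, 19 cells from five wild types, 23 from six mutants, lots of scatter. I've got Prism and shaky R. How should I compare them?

Use a nested t test in Prism, because cells from one mouse aren't independent.

1. Log-transform the ratios, which usually evens out the scatter.
2. Make a Nested table with genotypes as groups, one subcolumn per mouse and its cells down the rows.
3. Run the test, then back-transform the difference and its 95% confidence interval to report a fold change.
4. Plot every cell with the mouse means overlaid.

As a cross-check, run Welch's t test on the eleven mouse means. Also plot the ratio against spontaneous and evoked firing rates, and check that both are similar between genotypes. Harder-driven cells tend to depress more, while those with fast spontaneous firing depress less, probably because their baseline is already depressed. Pooling can dilute an effect, so also compare genotypes separately below and above 20 Hz spontaneous rate. If the rates explain much of the scatter, load lmerTest in R and run `summary(lmer(log(ratio) ~ genotype * I(spont > 20) + evoked + (1|mouse), data = d))`. The genotype term is then the difference in quiet cells.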